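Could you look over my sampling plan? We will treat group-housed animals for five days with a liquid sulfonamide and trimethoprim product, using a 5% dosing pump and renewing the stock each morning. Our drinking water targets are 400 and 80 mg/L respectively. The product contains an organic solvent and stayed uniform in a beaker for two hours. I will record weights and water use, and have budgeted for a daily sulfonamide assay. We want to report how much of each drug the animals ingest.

The change that matters most is to assay trimethoprim too, in the water the animals actually drink. It can arrive at around a twentieth of target while the sulfonamide is nearly right, probably because it precipitates. Neither organic solvent nor a fresh, uniform-looking stock rules this out.

1. Divide each target by the pump fraction. At 0.05, your stock needs 8 g/L sulfonamide and 1.6 g/L trimethoprim. Treat published solubility only as a warning, since delivery can be below what a saturated stock would supply.

2. Test that stock in the farm's water, at housing temperature, for the full 24 hours.

3. During treatment, assay both drugs in the stock and at several drinkers, before each renewal and about 1, 4, 8 and 12 hours afterwards.

4. Divide each result by its target to get recovery. If both drugs are low early on, the lines are probably still filling, which can take 12 hours. If one stays low, it is being lost selectively. Low stock recovery points to the tank, whereas good stock with poor drinker recovery points downstream.

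5. For each drug, multiply concentration (mg/L) by intake (L/kg) in every interval and sum over the day. Report anything unassayed as "not determined", footnoting its nominal dose and warning that delivery may have been far lower.

6. Look for deposits daily. After treatment, flush and keep sampling, because trimethoprim can linger for three days or more.

If recovery is poor, try weaker stock at a higher pump fraction, or another formulation, and assay again. Check plasma before attributing an effect to both drugs.

The evidence for such large losses is limited, and your system may lose less, so rely on your own assays and apply no borrowed correction factor. You can use the label ratio if they show it is preserved.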